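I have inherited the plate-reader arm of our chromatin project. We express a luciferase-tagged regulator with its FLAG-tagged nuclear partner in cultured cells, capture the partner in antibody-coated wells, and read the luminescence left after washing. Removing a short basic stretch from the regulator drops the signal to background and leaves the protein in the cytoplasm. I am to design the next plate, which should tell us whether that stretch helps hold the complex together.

My first thought is to append a viral nuclear localization signal (NLS) to the deletion and see whether the light comes back. But that swaps one basic motif for another, and the newcomer might stand in for binding as well as import, even from the far end of the protein. However precisely I measured the recovery, the binding role would remain unresolved. An all-alanine motif would lose import and need the same rescue.

I need mutants that enter the nucleus using their own motif.

First, I will align the stretch to the four-residue core of a classical monopartite NLS. Importin depends on basic residues one, two and four, and cares least about three. If the signal is bipartite or nonclassical, I must find its tolerant positions before going on.

Second, I will change only residue three, with no added NLS. One construct gets alanine and another gets something milder. If a nuclear paralog binds the partner poorly, I will borrow its third residue.

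Third, I will image both mutants, since the plate reader cannot tell me whether they are nuclear. Then I will compare them with wild type and the deletion, relating captured light to input. A nuclear mutant that loses association implicates the motif beyond import, whatever a rescue shows. Retained association means only that those changes are tolerated, because the basic residues could do both jobs.

Fourth, I will convert each candidate NLS in that paralog into our motif and confirm unchanged localization. A gain would strengthen the case. No gain would say little, as a neighboring fold could block access.

The substitution idea is untested, and the warning rests on thin, qualitative co-immunoprecipitation evidence, so I cannot say how often rescue misleads. My plate will also leave open direct contact, help from flanking regions, and importance in the organism.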